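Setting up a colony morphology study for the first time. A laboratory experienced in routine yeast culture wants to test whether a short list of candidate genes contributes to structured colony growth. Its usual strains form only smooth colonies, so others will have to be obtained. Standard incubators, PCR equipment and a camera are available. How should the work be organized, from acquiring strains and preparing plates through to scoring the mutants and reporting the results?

Start by getting a reproducibly structured wild type growing in your own lab, then make the deletions in that background. Common lab strains are usually smooth because of defects such as the flo8 mutation in S288C.

1. Request strains from a published lab or a collection such as NCYC. Assuming S. cerevisiae, I'd use haploid Σ1278b for its easy genetics. Choose a stock with intact RIM15, such as MLY41a, and confirm by sequencing. Its partner MLY40α has a premature stop in this nutrient signaling gene and looks nearly normal, but exaggerates the weak effects of deleting TPK2 or MGA1, so treat knockouts made in it as double mutants. F45 or wild isolates give more elaborate structure, but wild diploids need both copies deleted. Freeze everything on arrival, because passaging selects smooth variants.
2. Pilot the conditions. Compare YPD, YP with 0.5 to 1% glucose and YP with 3% glycerol, all with 2% agar, since glucose limitation often promotes structure. If nothing wrinkles within a week, change background.
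3. Standardize the plates. Pour 25 mL each, keep to one agar lot and dry for two days at room temperature.
4. Delete each candidate with a PCR-amplified kanMX or natMX cassette, selecting on 200 µg/mL G418 or 100 µg/mL nourseothricin. Verify both junctions and loss of the gene, and keep three independent transformants. Make a flo11 deletion as your smooth control. Keep to one lineage, ploidy and mating type, since each can affect structure.
5. Plate 10 to 20 cells per plate, or spot 2 µL at OD600 0.1 on a fixed grid at least 2 cm apart. Spots are easier with clumpy strains. Grow at 30 °C with the parent and smooth control alongside, and repeat on three separate days.
6. Photograph on days three, five and seven with fixed exposure, a dark background and a ruler. Low side lighting shows ridges best.
7. Score coded images from 0 (smooth) to 3 (fully structured) against reference photographs, ideally with two scorers. Record diameter too, because slow growth can delay wrinkling, and check that smooth mutants grow on glycerol to exclude petites.
8. Confirm hits by restoring the gene or showing cosegregation in a cross to a partner that also has intact RIM15.

Report the exact parent strain, medium, drying time, spacing and colony age, with representative images and score distributions for every candidate, including negatives. Count independent transformants and experiments as replicates, since colonies sharing a plate aren't independent.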